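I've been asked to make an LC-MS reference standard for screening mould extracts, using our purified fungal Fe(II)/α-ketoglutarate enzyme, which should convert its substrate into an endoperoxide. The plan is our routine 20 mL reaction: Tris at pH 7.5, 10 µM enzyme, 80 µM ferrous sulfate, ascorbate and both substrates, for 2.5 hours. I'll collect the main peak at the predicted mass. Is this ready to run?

What bothers me is that I'd be identifying a sensitive compound by mass alone, after hours in a reactive mixture. Preparation steps can manufacture new forms that then pass for the originals. I remember that precipitating histones from basic buffer with acetone can add peaks resembling natural variants, probably because acetone turns into something that attacks protein.

My suspect is the ferrous sulfate. Most of it won't be bound to enzyme, ascorbate will keep it reduced, and loose Fe(II) probably opens endoperoxides and lets them rearrange. The evidence is limited, but I could bottle an isomer without any mass shift to warn me. Extracts containing the real compound would then score negative because its retention time didn't match.

So it isn't ready. I'll make sure the enzyme was purified without chelators, then pilot it with no added iron, letting its own bound metal do the work. A second tube with 100 µM FeSO₄ will serve only for comparison. After an acid-free quench, I'll look for a peak that gives way to another of equal mass with iron, and make the batch under conditions that preserve the first.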